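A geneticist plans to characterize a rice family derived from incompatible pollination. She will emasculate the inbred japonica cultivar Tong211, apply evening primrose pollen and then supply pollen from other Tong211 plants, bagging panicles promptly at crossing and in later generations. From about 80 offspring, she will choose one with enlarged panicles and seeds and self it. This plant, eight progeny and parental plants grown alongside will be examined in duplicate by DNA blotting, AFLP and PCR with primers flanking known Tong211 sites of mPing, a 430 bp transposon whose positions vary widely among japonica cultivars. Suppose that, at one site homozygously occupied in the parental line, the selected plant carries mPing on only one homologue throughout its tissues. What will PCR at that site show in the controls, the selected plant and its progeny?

Flanking primers amplify both versions of the site, with the occupied allele giving a product about 430 bp longer than the empty one. If the interpretation proved wrong despite clean parental controls and matching duplicates, the fault would have to lie in something those controls never experience.

One such step is the pollination that produced the selected plant. Pollen from another japonica cultivar could deliver an empty site, mimicking excision, and selection for large panicles could favour that hybrid. However, emasculation, Tong211 donor pollen and prompt bagging leave little opportunity. An outcross or stray seed would also bring foreign alleles across the genome, which should appear in the AFLP profiles and at many other mPing sites. Undetected contamination is therefore unlikely, and it would alter the explanation for the empty allele without altering the bands expected from the stated genotype.

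The other step is amplification of two different alleles together, which the homozygous parent cannot test. The shorter product may be favoured, but a 430 bp difference ordinarily makes the bands unequal without erasing the longer one. Conversely, excision could delete a primer site and hide the empty allele, but mPing usually leaves a clean site or a small footprint. Neither effect is likely to turn this heterozygote into a single band.

The parental controls should thus show only the long, filled-site band. The selected plant should show both that band and one about 430 bp shorter, possibly brighter. Because it is heterozygous throughout, including its germ line, its selfed progeny should segregate 1:2:1 for long only, both bands and short only. Among eight plants that averages two, four and two, although departures are common and a given homozygous class will be absent about 10% of the time.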